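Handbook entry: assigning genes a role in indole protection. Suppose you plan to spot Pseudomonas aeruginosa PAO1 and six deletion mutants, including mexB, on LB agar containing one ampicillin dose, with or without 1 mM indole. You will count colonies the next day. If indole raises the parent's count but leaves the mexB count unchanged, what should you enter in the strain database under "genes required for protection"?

Enter "protection not detected at 1 mM" for now. On ampicillin agar, P. aeruginosa mexB, oprM and ampC mutants lose protection at one indole concentration yet show it at another.

1. Find ampicillin doses that reduce parent and mutant counts strongly and similarly without indole, leaving countable colonies. Unequal inhibition could hide protection.
2. Spot serial dilutions on 0, 0.25, 1 and 2 mM indole, each with and without ampicillin. Go both ways, because the efflux mutants (mexB, oprM) are protected by less indole than the parent, while some other sensitive mutants need more. The reason is unsettled.
3. Enclose each concentration separately, since indole vapour protects the related P. putida.
4. At 24 hours, divide each ampicillin count by its antibiotic-free partner. A fraction reproducibly above the no-indole fraction means protection. Empty spots are detection limits.
5. Regrow survivors for 24 hours in plain LB and retest without indole to detect stable resistance.
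6. If only the parent is protected, add 0.05, 0.1 and 0.5 mM.

Enter "not strictly required" if any dose protects. Enter "required within the tested range" only if none does and restoring the gene restores protection.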